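A strong change in one component looks weak once it is pooled with components that behave differently.

Consider the kinase Akt, which binds only a tiny share of the cell's copies of a certain protein complex. Capture all those complexes with an antibody and their composition seems constant, because the untouched majority swamps the altered few. Capture Akt instead, and the change in its passengers becomes visible.

Likewise, cells on fluorescent gelatin digest spots beneath themselves and farther away, the latter probably through released enzyme. Distant digestion can change much more than local digestion, so a combined count understates it. In both cases, sensitivity depends on dividing the material before measuring it.

Exercise

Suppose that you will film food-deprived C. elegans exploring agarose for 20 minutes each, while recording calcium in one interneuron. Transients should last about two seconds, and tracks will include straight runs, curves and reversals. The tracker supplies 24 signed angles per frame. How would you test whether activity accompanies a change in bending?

Solution

Bending here has more than one source, and any overall score will mute a change that those sources don't share. The regular crawling wave and turning correspond to the two pools of complexes, or the two kinds of spot. Worms add a complication: one mode tends to strengthen as the other weakens. Beyond being diluted, an effect can therefore cancel, leaving the neuron apparently unrelated to posture.

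Measure both modes, since total bending, signed averages and phase tests can all miss such an exchange. Obtain principal components, called eigenworms, from pooled wild-type postures that include travel and turns. Rebuild each frame from the first two to get undulation, and subtract this from the observed angles to get turning. Sum absolute angles within each. Keeping only forward movement, average each amplitude around calcium peaks, starting with windows of one to two seconds, and confirm any effect across animals.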